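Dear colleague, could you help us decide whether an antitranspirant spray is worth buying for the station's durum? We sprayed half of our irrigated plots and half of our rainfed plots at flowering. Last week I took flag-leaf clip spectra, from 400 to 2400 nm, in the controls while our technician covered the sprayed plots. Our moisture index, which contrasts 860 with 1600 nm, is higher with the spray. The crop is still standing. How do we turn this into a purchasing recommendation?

First rule out that you two clipped opposite surfaces. Undersides generally return more near-infrared and less 1600 nm light, which could mimic a spray benefit. That is probably a structural or compositional effect, since the strongest water bands make the top look wetter.

1. Remeasure leaves on both surfaces in all four groups.
2. Test the index for surface, treatment and their interaction, pairing by leaf.
3. Invert the PROSPECT model for equivalent water thickness, and confirm that its surfaces agree, as expected.
4. Consider buying only if the benefit survives there and in weighed water per area.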